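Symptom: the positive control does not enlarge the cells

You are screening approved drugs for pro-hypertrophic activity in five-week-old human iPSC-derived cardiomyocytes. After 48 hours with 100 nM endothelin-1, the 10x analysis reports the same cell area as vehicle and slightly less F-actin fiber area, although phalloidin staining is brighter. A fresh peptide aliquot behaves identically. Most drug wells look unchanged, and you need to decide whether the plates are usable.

**Likely cause.** Stimulation may have worked. Responding human cells can keep their footprint, lose around 20% of detected fiber area and stain 30–40% more brightly. Do not fail plates for lacking enlargement.

**Larger risk.** The unchanged drug wells may contain actives. Adding a proBNP antibody will not settle this, since it too can miss transcript increases of two- to fivefold.

**Fix.** Test every drug by NPPA and NPPB qPCR.

1. Treat fresh wells serum-free for 24 hours at nontoxic concentrations, including vehicle, endothelin-1 and a moderate control such as 10 nM bryostatin-1.
2. Subtract the averaged ACTB and 18S Cq from each target to obtain ΔCq. Relative expression equals 2^−(ΔCq drug − ΔCq vehicle).
3. Collect one averaged value per differentiation, ideally from four or five.
4. Derive the hit boundary from vehicle noise, starting tentatively at 1.5-fold. Dismiss a drug only when both controls respond and neither gene's upper confidence limit reaches that boundary. Repeat equivocal results.

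**Local check.** This pattern is not established for every line. Trust negative images only after they consistently distinguish your moderate control from vehicle.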